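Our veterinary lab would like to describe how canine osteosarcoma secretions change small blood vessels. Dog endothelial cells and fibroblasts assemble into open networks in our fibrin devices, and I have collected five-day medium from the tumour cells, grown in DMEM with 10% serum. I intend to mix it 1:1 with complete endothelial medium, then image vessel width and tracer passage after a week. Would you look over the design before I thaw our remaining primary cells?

The 1:1 mixture stands out, because your vessels must still carry tracer after a week. That much tumour medium encourages continued sprouting and swelling, making perfusion erratic. Stronger mixtures can even pull the culture off the chamber walls.

Use one part tumour medium to two parts fresh, beginning 48 hours after seeding. Give complete medium for the first day, then leave out VEGF and FGF, in controls too. Make the fresh portion with 1.5 times the other supplements to offset dilution. Reverse flow each day under roughly 10 mm of head.

The ceiling is a qualitative guide from a single colorectal line, so spend a few devices checking one-third and something lower in dog cells. Add a control with equally diluted cell-free DMEM and serum. Although withdrawal is the established partner for this dose, continued VEGF and FGF suits some labs' unconditioned networks, so compare both schedules with and without tumour medium.

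Choose on day seven by reliable passage of 70 kDa dextran through visibly tortuous vessels. Some fragmentation around day five needs no correction.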